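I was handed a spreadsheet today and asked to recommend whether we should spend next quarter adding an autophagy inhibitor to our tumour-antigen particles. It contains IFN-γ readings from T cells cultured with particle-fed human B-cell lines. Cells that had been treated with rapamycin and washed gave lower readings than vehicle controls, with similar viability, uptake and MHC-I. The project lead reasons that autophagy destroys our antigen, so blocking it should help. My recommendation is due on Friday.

Ordinarily I would read lower IFN-γ as poorer processing, but washed, rapamycin-treated cells can stimulate weakly even with minimal peptide, while passing those checks. Evidence for this is limited, so I will test our lines before endorsing reformulation.

I will request particles and peptide at matched, subsaturating responses, expecting both to drop. Across repeats, I will test the difference between their log drug/vehicle ratios, assuming general suppression scales both equally. Only a difference unexplained by uptake would implicate processing. Parallel drops would give us no reason to fund the inhibitor.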